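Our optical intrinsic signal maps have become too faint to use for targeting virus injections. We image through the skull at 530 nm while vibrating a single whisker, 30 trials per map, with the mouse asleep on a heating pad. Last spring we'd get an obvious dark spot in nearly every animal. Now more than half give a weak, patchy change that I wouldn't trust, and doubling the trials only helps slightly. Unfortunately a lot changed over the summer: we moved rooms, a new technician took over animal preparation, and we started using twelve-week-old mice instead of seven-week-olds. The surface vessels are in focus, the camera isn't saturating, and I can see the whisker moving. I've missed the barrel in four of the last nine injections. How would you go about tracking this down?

My best bet is that the mice are more deeply anaesthetised since the technician took over. People new to a preparation understandably err on the deep side, and a surgical dose can suppress the response while the image looks perfect. Watch one preparation and compare the actual drugs, doses and timings with last spring's. Assuming you use isoflurane, drop to about 0.75 to 1% for mapping and wait 10 to 15 minutes, aiming for regular breathing without gasping and a rectal temperature of 37°C. Ask whether chlorprothixene has been added, since it can suppress the arteriolar dilation behind much of your 530 nm signal. It doesn't spoil maps in every preparation, so check by mapping without it on another day. Check the vaporiser and carrier gas too, if they changed with the room.

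Next I would suspect the skull. Twelve-week-old mice normally map well, but thicker bone is less forgiving of drying or leftover periosteum, even when large vessels look sharp. Clean it and keep it under saline or agarose and a coverslip. If it stays cloudy, thin it gently with frequent cooling.

The room comes third. Record a run without stimulation and compare its noise with last spring's prestimulus frames. A smaller response with unchanged noise points to the animal or skull. More noise calls for imaging a piece of paper, which will expose lamp flicker, stray light or vibration. Also confirm that the stimulus still starts on the expected frame.

You can separate these in one afternoon. Map a twelve-week-old mouse as currently prepared, again after lightening the anaesthetic, and again after thinning the skull, and see which step restores the spot. If neither does, have the previous operator, or yourself, prepare a seven-week-old with last spring's drugs. Failure there too points to the rig.

Until it is fixed, inject only when odd and even trials give the same spot and a neighbouring whisker shifts it sensibly. Otherwise, deepen the anaesthetic, thin further and remap, or postpone. Target from the first second or two of the response, before draining veins pull the spot sideways.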